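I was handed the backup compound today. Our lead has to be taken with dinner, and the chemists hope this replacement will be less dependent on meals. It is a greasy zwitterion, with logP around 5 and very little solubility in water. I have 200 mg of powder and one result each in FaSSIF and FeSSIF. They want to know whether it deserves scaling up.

Could those media flatter it? Neither contains oleic acid, which might halve fasted solubility and push fed solubility either way with pH. I could be promising fasted absorption we won't get. The precedent is slim, so I need measurements.

I'll run both media plain and with oleic acid/cholesterol, using 0.53/0.027 mg/mL fasted (pH 6.5) and 6.5/0.72 mg/mL fed (pH 5, 6.5 and 7). Pooling would blur the difference, so the plain pair and the supplemented pair each get their own neutral and ionized micelle:water coefficients. I'll simulate meals with both sets and provisionally base my recommendation on the supplemented one.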